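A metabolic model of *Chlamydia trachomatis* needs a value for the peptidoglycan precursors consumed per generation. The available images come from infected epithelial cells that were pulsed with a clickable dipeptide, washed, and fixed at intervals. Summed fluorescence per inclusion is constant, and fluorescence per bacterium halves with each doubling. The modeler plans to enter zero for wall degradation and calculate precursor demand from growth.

Measure label loss with incorporation reversibly blocked before entering that zero. The reason follows from two balances.

Let P be the amount of wall, μ the specific growth rate, and k the turnover constant. Synthesis S must cover both expansion and replacement, so S = (μ + k)P. Neglecting turnover understates demand by a factor of 1 + k/μ. A half-life of one tenth of a generation would make that roughly tenfold.

Wall label obeys dL/dt = I − kL. Flat fluorescence implies k = 0 only if incorporation I is zero. Yet probe retained after washing can sustain I for hours, and L then settles near I/k. Dividing this constant by a doubling population gives a signal that halves each generation, exactly as a permanent wall would. No growth correction can separate these cases. Setting I to zero can, because it leaves dL/dt = −kL.

To achieve this, first verify that 125 µM MP265 prevents labeling when supplied with the probe. Pulse, wash, and chase in parallel with inhibitor, vehicle, or excess D-Ala-D-Ala. Competition alone may leave I largely intact. Fix at 0, 5, 15, 30, 45 and 60 minutes and hourly thereafter. Fit background-subtracted integrated fluorescence per inclusion in the blocked arm to L(t) = A·exp(−kt) + C, with amplitude A and baseline C. This supplies k and the half-life, ln(2)/k.

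The balance also predicts that a reservoir will restore signal when synthesis resumes. Test this by withdrawing inhibitor from extra wells after one hour and fixing after 30 and 60 minutes in probe-free medium. D-cycloserine should strengthen recovery. Use a counterstain and viability assay to exclude bacterial loss, and confirm with the more toxic A22 at 75 µM.

Enter k as a rate measured during synthesis arrest, which may itself change degradation. Treat S as gross demand, because recovery does not reveal how much material is recycled.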